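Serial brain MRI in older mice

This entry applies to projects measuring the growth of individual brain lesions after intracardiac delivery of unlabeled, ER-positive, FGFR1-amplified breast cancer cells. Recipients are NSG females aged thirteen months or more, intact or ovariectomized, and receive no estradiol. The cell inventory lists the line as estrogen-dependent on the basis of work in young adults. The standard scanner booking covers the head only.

1. Plan for extracranial metastases in most recipients, including ovariectomized ones. Old hosts can permit growth that needs estradiol in young adults, so the inventory label is insufficient.
2. Add chest, abdomen and hindlimb scans, because head scans miss this burden.
3. Define humane limits for weight loss, breathing and mobility, since systemic disease may end the series early.
4. Examine organs at necropsy to establish which sites were involved.
5. Try each line in a small aged group before fixing the schedule, because the supporting evidence comes from few lines.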